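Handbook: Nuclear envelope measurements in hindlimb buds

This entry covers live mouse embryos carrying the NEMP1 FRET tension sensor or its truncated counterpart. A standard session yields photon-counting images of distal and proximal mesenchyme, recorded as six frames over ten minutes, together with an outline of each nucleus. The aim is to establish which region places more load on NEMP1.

Do not begin by subtracting the truncated construct. Such controls generally show more FRET, and thus shorter lifetimes, than their sensors, but NEMP1 and nesprin-2G controls can read longer in mouse limb buds. This is unexplained and not widely replicated, so establish the order locally.

1. Fit the field's summed decay by Poisson maximum likelihood to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response. This isolates the fast term, which is probably autofluorescence. Drop to one exponential when two are unsupported.
2. Combine all six frames for each envelope. This gains photons at the cost of time resolution.
3. Refit envelopes with τauto and the response held at field values, because their counts rarely determine two lifetimes. Leave A, B and τsignal free. Record τsignal, as averaging the components restores the contamination.
4. Try successive window end points and choose with one automatic goodness-of-fit rule, because background in the tail lengthens estimates.
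5. Include donor-only embryos, which should give the longest mean. Use E = 1 − τ(sensor)/τ(donor-only) if efficiency is needed. This reference marks only the absence of FRET.
6. Check that control and sensor share their localisation, then compare means. Spread is a poor guide, since it can be equal in a working pair.
7. Image the control distally and proximally. It should stay level, and a gradient common to both constructs points to an artefact.
8. Test force dependence directly. Rho-kinase inhibition should lower the sensor's lifetime against vehicle, and micro-aspiration should raise it. Examine variance too, because stretch sometimes only widens a distribution.
9. Use the control as a baseline only if it passes steps 6 and 7, reads shorter, and is approached on relaxation. Partial movement suffices. A longer control is no proof of compression or sensor failure.
10. Report regional differences within the sensor, treating embryos as replicates. These are relative tensions, because nothing here calibrates piconewtons.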